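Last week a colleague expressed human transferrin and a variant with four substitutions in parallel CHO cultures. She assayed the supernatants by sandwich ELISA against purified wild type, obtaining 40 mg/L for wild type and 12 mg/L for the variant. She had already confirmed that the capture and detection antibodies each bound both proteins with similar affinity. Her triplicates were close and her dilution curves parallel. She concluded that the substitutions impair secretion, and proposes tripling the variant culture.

The secretion claim is unverified, because the variant was measured with a wild-type standard. Her affinity measurements tested one antibody at a time, whereas the ELISA needs the detector to bind protein already held by the capture antibody. Capture might alter that second site, or glycans might affect access. Evidence on the mechanism is limited, but the error can be as large as her whole difference. Losing a constant fraction of the response would still give close triplicates and parallel curves.

I would ask for the following before any scale-up.

First, she should purify a small amount of both proteins from the same CHO process and establish their concentrations by A280, with iron loading matched because it affects absorbance.

Second, she should titrate both on one plate in spent medium from untransfected cells, fit four-parameter logistic curves, and examine parallelism.

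Third, she should read the purified variant from the wild-type curve and calculate r = apparent concentration / known concentration throughout the working range.

Fourth, and most importantly, she should read each supernatant against its matching protein. If r is constant, her earlier value becomes 12 / r mg/L. An r near 0.3 would erase the gap, while an r within her tolerance of one would justify the original calibration. If r drifts with dilution, no single correction is valid. She cannot know which applies without measuring it.

Finally, she should add known amounts at about five levels and check recovery on several days, looking for roughly 80–120%.

Should purification prove impractical, densitometry of both supernatants on a stained gel offers an independent comparison, provided that the band is resolved and the medium contains no added transferrin. Her cultures each contain one variant, so she needs no step to distinguish them within a well.

If the variant is still scarce after these checks, studying its secretion and enlarging the culture are both reasonable.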